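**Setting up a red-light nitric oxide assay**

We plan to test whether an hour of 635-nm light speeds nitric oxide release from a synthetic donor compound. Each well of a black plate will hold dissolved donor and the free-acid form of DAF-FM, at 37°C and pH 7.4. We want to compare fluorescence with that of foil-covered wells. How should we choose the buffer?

**Best answer**

This resembles an assay in which a simple buffer misleads by depriving cells of fuel. In retinal pigment epithelial cells, red light raises the signal about 15% with pyruvate, has no detectable effect without substrate, and lowers it about 20% with succinate.

For diet to matter, though, something must be alive to consume it. Your wells contain only donor and dye, and the free-acid dye needs no cellular enzymes to activate it. Use ordinary phosphate-buffered saline at pH 7.4, with no added fuel. Start lit and covered wells together, and subtract the matching dye-only blanks as usual.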